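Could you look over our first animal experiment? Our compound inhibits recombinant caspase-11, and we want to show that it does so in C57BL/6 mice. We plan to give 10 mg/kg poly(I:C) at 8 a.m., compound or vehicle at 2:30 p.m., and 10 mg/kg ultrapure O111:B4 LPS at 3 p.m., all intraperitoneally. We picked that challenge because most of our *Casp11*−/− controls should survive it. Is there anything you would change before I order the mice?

A quick positive result could credit caspase-11 inhibition for rescue caused by TLR4 blockade, since your challenge may need TLR4 even after priming. Order *Tlr4*−/− mice too. Pilot all three genotypes near 25 mg/kg in PBS, a threshold known from only one colony, and monitor past 48 hours. Use the lowest dose at which TLR4 knockouts reliably reach humane endpoints and caspase-11 knockouts still do better. Budget for only around a quarter of the latter surviving, and don't ease the dose. Then test compound against vehicle in both wild-type and *Tlr4*−/− mice.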